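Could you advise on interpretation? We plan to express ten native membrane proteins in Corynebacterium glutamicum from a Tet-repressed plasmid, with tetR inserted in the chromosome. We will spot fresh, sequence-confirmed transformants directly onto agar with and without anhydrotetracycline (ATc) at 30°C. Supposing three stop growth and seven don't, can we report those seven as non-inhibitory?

Takeover by mutant plasmids is an unlikely explanation, given fresh, checked transformants and no induced liquid culture. My concern is that the three successes would be vouching for the test's strength, although thresholds vary and anything pushed too gently stays silent. In proteasome assays, an inhibitor dose sufficient for one form of the enzyme leaves another susceptible form partly active, so the targeted activity is underestimated.

Your seven might likewise include proteins that stop growth only at levels induction never reaches. In mycobacteria, ATc can leave TetR repression partly intact, and extra inducer or reduced repressor need not recover the missed genes. For your organism that is a suspicion, but you can test it.

Electroporate equal amounts of all ten plasmids and empty vector into the parent lacking tetR, checking DNA quality in your uninduced TetR strain. Mycobacterial inhibitors lower yields a thousandfold or more without the repressor, so try a hundredfold cutoff and calibrate it with your three positives. Report a gene as non-inhibitory, at the expression achieved, only if it also transforms and grows normally without TetR.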